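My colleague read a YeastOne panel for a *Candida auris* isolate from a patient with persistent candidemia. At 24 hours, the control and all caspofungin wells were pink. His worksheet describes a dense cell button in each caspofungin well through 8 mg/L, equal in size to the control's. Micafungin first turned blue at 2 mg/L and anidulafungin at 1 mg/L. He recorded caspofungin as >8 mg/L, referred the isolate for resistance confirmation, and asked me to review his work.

His reading is correct and can stand.

A pink caspofungin row is misleading when the drug has suppressed growth but the remaining cells still convert the indicator. This happens with some *FKS1* wild-type *C. auris*, and it shows up as reduced growth beneath the pink liquid. In that situation, the MIC should be the lowest concentration with roughly half the control's growth. His worksheet describes full growth all the way to 8 mg/L, so there is no concealed inhibition here.

I reviewed the result in this order:

1. **Confirm that the plate was readable.** It had incubated for 24 hours, and the drug-free well was pink.
2. **Look for a caspofungin color endpoint.** No well was purple or blue.
3. **Check that the recorded growth agrees.** Every button matched the control. Color and growth both give >8 mg/L, so no correction is needed.
4. **Read the companion drugs by color.** Their first blue wells give 2 mg/L for micafungin and 1 mg/L for anidulafungin. Judging these rows by button size would risk false susceptibility.
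5. **Decide on follow-up from those two drugs.** Either one exceeding 0.25 mg/L raises suspicion of an *FKS1* mutation, and both do. They fall below the tentative CDC breakpoint of 4 mg/L, but many mutants do too. His referral is appropriate, and it should request *FKS1* sequencing, since reference microdilution can also miss mutants.
6. **Release the values as entered.** Tell the treating team promptly that echinocandin resistance is suspected and confirmation is pending.

The 0.25 mg/L value is a screen with a narrow evidence base and has not been tested against patient outcomes. The report should therefore wait for sequencing before stating that a mutation is present. Nothing in these observations calls for repeating the plate or changing his caspofungin result.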